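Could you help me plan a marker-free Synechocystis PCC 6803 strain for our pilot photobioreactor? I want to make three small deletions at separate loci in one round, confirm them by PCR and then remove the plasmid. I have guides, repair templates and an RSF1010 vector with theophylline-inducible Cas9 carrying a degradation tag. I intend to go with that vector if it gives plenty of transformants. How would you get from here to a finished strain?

Change the Cas9 cassette first. A degradation tag protects transformants from leak, and tagged Cas9 handles easy edits in this organism, but it rarely edits any site when three are targeted together. A full transformation plate won't tell you whether there is enough activity after induction.

You may wonder why the tagged enzyme falls short. The likely explanation is that there is too little of it to edit every chromosome copy in a polyploid cell. That is an inference, but your choice doesn't depend on it, because untagged Cas9 is more versatile whatever the reason. Here is what I would do.

1. Drive untagged Cas9 with Ptrc, its full leader (the 5′ untranslated region and constant region) and theophylline riboswitch B. Put the repair templates and weakly expressed guides on the same RSF1010 plasmid.
2. Build in MazF with an LVA degradation tag, driven by nickel-inducible PnrsB, for removing the plasmid later. Only MazF gets a tag.
3. Select transformants without inducer.
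4. Plate fresh colonies directly on 0.25 mM theophylline.
5. After 10–14 days, pick green, unbleached colonies and screen all three loci by PCR for loss of the wild-type allele.
6. Plate fully edited clones on 10 μM nickel without the selecting antibiotic. Expect roughly a quarter to three quarters of colonies to be cured, and confirm plasmid loss by PCR.

Induction usually kills most cells, but high survival doesn't prove failure. Before dropping a guide that kills poorly, compare the genotypes of colonies grown with and without theophylline.

Allow time for screening, since even this design gives few complete triple edits, including after a second induction. Send a clone to the reactor once it has lost all three wild-type alleles and the plasmid.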